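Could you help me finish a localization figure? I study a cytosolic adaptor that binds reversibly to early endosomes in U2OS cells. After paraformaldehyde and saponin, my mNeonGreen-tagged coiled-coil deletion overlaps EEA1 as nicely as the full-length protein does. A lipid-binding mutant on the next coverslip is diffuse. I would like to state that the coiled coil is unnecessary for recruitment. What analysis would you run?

A quick overlap score could declare the coiled coil unnecessary when it actually provides most of the recruitment. Permeabilization can drain unbound adaptor, making a small endosomal remnant look convincing. Your diffuse mutant offers no guarantee, since constructs can respond differently and processing can also destroy real puncta. Here is my plan.

1. Express all three constructs at similar, near-endogenous levels, with free mNeonGreen as a baseline.
2. Mark endosomes with a little mCherry-Rab5 and take live confocal images at 37°C. Keep the cytosol measurable and the puncta unsaturated.
3. Segment endosomes from the red channel alone, using one rule.
4. Subtract background, then divide summed green signal within endosomes by summed green signal in the whole cell. Do this for 20–30 cells per construct over independent transfections.
5. Compare with full length, and test rescue in cells lacking the endogenous adaptor.

Not every protein is affected, and reports conflict, so repeat the measurement after your staining protocol. Until you have the live values, describe the coiled coil's role as unresolved.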